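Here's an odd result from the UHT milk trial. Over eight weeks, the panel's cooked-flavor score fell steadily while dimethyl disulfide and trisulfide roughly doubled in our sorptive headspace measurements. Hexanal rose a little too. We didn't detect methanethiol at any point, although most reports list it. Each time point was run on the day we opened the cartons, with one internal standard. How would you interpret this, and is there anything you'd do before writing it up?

Your results fit the usual aging of UHT milk. Fresh cooked flavor comes largely from hydrogen sulfide and methanethiol, which oxidize during storage. Methanethiol forms dimethyl disulfide and, with hydrogen sulfide, the trisulfide, so both can rise as the flavor fades. The disulfide is a much weaker odorant, and although the trisulfide is potent, doubling a small amount needn't offset the loss of thiols. The hexanal rise also fits mild oxidation.

The missing methanethiol is most likely a method limitation. It is very volatile, poorly retained by PDMS and easily lost during refocusing. It also oxidizes during extraction and hot desorption, so some of your disulfide and trisulfide may have formed in the analysis. If you used steel-cored probes, they can miss it even with a carbon-containing coating, and may inflate those peaks. This varies between labs, and oxidation on the steel is unproven, so test your own sampler with the spikes below.

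Before writing, I'd first check for drift, since storage time is confounded with analysis day. Plot the raw internal standard and analyte areas alongside any calibration checks, and look for changes of sorbent batch or instrument tune. If the internal standard halved while the sulfide areas stayed flat, the doubling is suspect. The smaller hexanal change argues against a common scaling error, but one standard won't necessarily track sulfur compounds.

Next, spike milk with methanethiol alone at a realistic level and at a much higher one, and run both beside unspiked milk. This shows whether you can detect it and how much appears as disulfide or trisulfide. Check the standard itself for both too.

If comparable cartons are available, run fresh and aged milk together in random order, with at least three cartons each and ideally deuterated dimethyl disulfide as an internal standard. That removes the day effect, although different lots add their own variation. If methanethiol is central to the paper, use Carboxen/PDMS SPME or static headspace with a sulfur-selective detector. With a thermal desorber, you could also try a thin-film SPME device and one glass-jacketed PDMS stir bar, sharing the headspace unstirred for about 150 minutes at 40 °C and desorbed together. Confirm whichever you choose with the low spike in milk.

Provided the trend holds, report that cooked flavor declined while the two sulfides increased, consistent with thiol oxidation. Describe methanethiol as not detected by this method, and present the conversion as a likely explanation, noting any sulfide formation in the spike test.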